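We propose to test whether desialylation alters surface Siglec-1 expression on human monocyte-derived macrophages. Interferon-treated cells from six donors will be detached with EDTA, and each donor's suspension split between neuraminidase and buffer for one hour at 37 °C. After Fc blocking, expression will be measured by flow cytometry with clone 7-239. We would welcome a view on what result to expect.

Most reviewers would worry about variation between donors, but splitting each suspension gives every donor a matched control.

My concern is that one antibody must report quantity while the treatment removes its target's binding partners. Antibodies register only the sites they can reach, so the group with more obstruction appears to have less protein. Nerve terminals can look emptied of alpha-synuclein with one antibody although another still detects it, possibly because aggregation conceals the first one's site.

Here the partners are sialic acids on the macrophage itself. I suspect that the buffer samples will read low, and that you would report upregulation where there was only unmasking. The evidence comes from an overexpressing mouse line, however, and macrophages with little masking might show no shift.

In that line, surface sialic acids hide human Siglec-1 even from nanomolar 7-239, whose staining rises after neuraminidase. Clone 7D2 also blocks ligand binding, yet changes little and better reflects abundance. Please add it in separate tubes, titrate both clones on both groups, and confirm digestion by reduced MAL-II lectin staining. Calculate each donor's treated-to-buffer ratio from background-subtracted medians. Unmasking should raise the 7-239 ratio while leaving 7D2 near one. If both rise substantially, check by surface biotinylation and immunoblotting before claiming more receptor.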